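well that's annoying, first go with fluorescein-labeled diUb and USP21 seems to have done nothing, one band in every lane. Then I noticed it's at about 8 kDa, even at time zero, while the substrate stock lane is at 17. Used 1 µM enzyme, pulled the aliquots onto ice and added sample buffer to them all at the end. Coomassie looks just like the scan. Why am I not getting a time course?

Your USP21 has almost certainly cut everything. The 8 kDa band is monoubiquitin, and the matching Coomassie shows it isn't a fluorescence artifact. Ice only slows the enzyme, so at 1 µM it could finish the job in every aliquot, including time zero, while they waited for sample buffer.

Next time, have tubes ready with SDS sample buffer and mix each aliquot straight in. Make time zero by adding enzyme to sample buffer first, then substrate. Try 1, 10 and 100 nM enzyme with your current substrate concentration, sampling at 0, 2, 5, 15 and 45 minutes. Make the dilutions fresh in buffer containing 0.01% Tween 20 to limit losses to the plastic. Whichever gives about half cleavage at 10 to 15 minutes is your working concentration.

Also carry a no-enzyme reaction through the whole incubation. It should stay at 17 kDa, and if it doesn't, replace the buffers because something is contaminated with protease. If that control is intact but the new time zero still shows cleavage, check that the quench gives at least 1% SDS and is mixed promptly.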